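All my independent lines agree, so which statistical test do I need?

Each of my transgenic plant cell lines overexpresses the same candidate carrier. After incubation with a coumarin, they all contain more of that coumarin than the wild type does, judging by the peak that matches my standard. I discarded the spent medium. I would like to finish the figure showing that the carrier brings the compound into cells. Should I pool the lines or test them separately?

Best answer: Show the lines separately, but no test will get a direction out of these data. Plant cells can rapidly convert a coumarin to sugar conjugates, leaving the peak you measured as a minor share of their contents. With an exporter, that share can grow while the conjugates, and therefore the total, fall. Every line would mislead you in the same way, so their agreement is no protection.

Repeat the feeding with matched cell densities and treatments, and this time freeze the medium as well as the filtered cells. Find the conjugates by comparing fed and unfed wild type by LC-MS, then measure them and the parent in both fractions against appropriate standards.

For each incubation, divide the total moles in cells by the total moles in cells plus medium. Run your statistics on that fraction, after checking that the lines return comparable proportions of the dose. An importer should raise it and deplete the medium, whereas an exporter should lower it and enrich the medium.

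Until then, report only that the free intracellular coumarin increased.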